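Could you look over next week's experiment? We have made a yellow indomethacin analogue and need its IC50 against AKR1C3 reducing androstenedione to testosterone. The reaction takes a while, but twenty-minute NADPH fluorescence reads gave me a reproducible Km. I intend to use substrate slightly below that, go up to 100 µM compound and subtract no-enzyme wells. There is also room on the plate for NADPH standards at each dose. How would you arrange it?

I would measure testosterone directly. Your analogue probably dims NADPH, and inhibited turnover may be so slight that blanks fade faster than reactions, however reproducible the Km. Your standards would merely rescale those negative rates.

Stop all incubations with cold acetonitrile at one time within the linear phase. Add internal standard, quantify testosterone by chromatography and mass spectrometry, and confirm that blanks contain none. Fit product, as a percentage of the solvent control, against dose. Since I am extrapolating from indomethacin, record fluorescence from those wells first for comparison.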